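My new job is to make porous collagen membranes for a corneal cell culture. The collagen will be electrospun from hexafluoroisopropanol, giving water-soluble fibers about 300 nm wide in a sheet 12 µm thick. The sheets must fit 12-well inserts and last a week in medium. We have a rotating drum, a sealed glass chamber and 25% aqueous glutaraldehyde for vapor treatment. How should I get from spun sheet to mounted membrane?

The awkward thing is that the treatment meant to make these fibers waterproof arrives with water. Whenever a fine structure is exposed to a fixative and a softener together, it may flow before it sets, and touching strands merge. Weakening the treatment tends to leave the material soluble.

Here the softener is the humidity above the glutaraldehyde. I suspect that bare collagen would thicken and lose pores, and that I would hand over something closer to a film than a mesh.

Thin gelatin stays fibrous when crosslinked on a much thicker mat of polyvinylpyrrolidone (PVP). I would have guessed that the PVP would flood the pores as it collapses, but it forms a film underneath, probably absorbing moisture as it goes. Whether collagen behaves likewise needs testing.

I'll spin about 175 µm of PVP, put the collagen directly on top, and start with 90 minutes over the 25% solution in the hood, with an unbacked sheet in a matched run. I'll clamp the stack dry, dissolve the backing, quench in 2 M glycine for four hours and wash. If this works, about 100 fibers measured before and after crosslinking should show no thickening, and a spare membrane should survive a week in medium.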